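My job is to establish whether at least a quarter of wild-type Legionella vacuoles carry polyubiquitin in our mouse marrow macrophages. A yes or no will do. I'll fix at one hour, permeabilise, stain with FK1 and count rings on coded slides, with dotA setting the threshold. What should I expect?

Wishful scoring would be the usual concern, but the slides are coded.

I am, though, picking out bright objects from a background that the same antibody stains. Faint ones can blend in, so cytosolic polyubiquitin may cost me some rings. Between cell types, unequal losses could create a false difference. Labs disagree about whether that happens in U937 cells, so such comparisons need their controls checked.

But I only need a lower bound. Hidden rings can't push a count above a quarter, and these macrophages usually score about 65–80% intact, with any missed rings already left out. Recovering them would only strengthen a yes.

So I expect a yes. I'll stain intact cells as planned, see that wild type stands apart from dotA, and count.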